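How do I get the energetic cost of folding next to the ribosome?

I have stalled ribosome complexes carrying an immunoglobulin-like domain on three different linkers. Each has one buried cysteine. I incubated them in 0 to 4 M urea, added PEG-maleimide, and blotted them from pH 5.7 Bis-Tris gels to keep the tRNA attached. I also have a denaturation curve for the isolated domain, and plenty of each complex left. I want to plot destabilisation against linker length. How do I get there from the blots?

**Best answer**

Each lane on your blots comes from a competition between folding and labelling: chains that open expose their cysteine, gain PEG and run more slowly. But the bands also contain tRNA, and peptidyl-tRNA that has sat in intermediate urea can run faster than the urea-free sample, even after SDS. If you draw one row of boxes across the blot, you may clip the middle lanes, distort the midpoints and carry that error into your plot.

1. For each linker, run the urea series without PEG-maleimide to see where peptidyl-tRNA lies at every concentration.
2. Treat part of each incubated sample with RNase A and load it alongside. A level row at the free-chain position shows that any dip depends on the tRNA, so it should not be read as cleavage, release or unfolding. If the row is uneven, look for incomplete digestion, proteolysis or a distorted gel.
3. Confirm that the cysteine is outside the exit tunnel on your shortest linker. Samples should have had at least two hours in urea at 10 °C, ten minutes with 2 mM PEG-maleimide and an excess DTT quench.
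4. Box the bands separately in each lane. Provided they are resolved and within the linear range, calculate f = labelled/(labelled + unlabelled).
5. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], where a is the folded baseline, b the amplitude and C the midpoint. Stay below about 3 M unless you have verified that the ribosomes hold together, which a surviving peptidyl-tRNA band does not prove. Fix the denaturant dependence m at the isolated domain's value, and state that assumption.
6. Subtract each complex's unfolding free energy, mC, from that of the isolated domain, and plot the difference.

As checks, labelling and circular dichroism should agree for the isolated domain, and a very long linker should give a difference near zero. The mobility effect is documented for only one protein system, so let your own controls establish its size and range.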